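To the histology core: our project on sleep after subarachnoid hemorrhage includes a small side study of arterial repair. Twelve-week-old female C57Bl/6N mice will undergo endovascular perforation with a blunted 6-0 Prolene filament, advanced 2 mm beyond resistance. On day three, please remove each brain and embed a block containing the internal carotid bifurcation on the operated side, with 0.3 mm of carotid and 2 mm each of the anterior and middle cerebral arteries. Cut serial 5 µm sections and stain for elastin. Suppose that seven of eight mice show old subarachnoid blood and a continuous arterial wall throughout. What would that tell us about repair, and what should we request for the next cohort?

Reading repair from serial sections works when the injury has a known address, as with a sutured incision. The block certainly contains the wound, so whatever bridges it is the response. Here the wound is made blindly, and its address is inferred from resistance felt through a filament. Subarachnoid blood confirms a hemorrhage, but spreads too freely through the basal cisterns to locate its source.

The next requirement is that healing could produce the observed appearance. By day three, a puncture approaching the filament's width, roughly 0.1 mm, could be sealed by platelets, fibrin and early cellular cover. Its internal elastic lamina would not have been rebuilt. An elastin stain should therefore show broken ends even in a well-sealed vessel, and an uninterrupted lamina suggests that the segment was never pierced.

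Sectioning is unlikely to conceal such a defect. It would span something like ten to twenty 5 µm sections, so occasional folds or losses cannot explain seven negatives. Sex and substrain may affect bleeding and healing, but would not restore elastin in 72 hours. Surgical bleeding without any perforation is also a poor explanation for so consistent a result.

Coverage is the weak point. The block follows each branch for 2 mm but includes only 0.3 mm of carotid. A stiff filament can catch and exit where the carotid curves into the skull or near the posterior communicating origin, and the further 2 mm of advance may then occur outside the vessel. That proximal segment is largely excluded, and lifting out the brain can tear it or leave it on the skull base.

The result would say nothing reliable about repair. The puncture very probably lies outside the block, most plausibly in the more proximal carotid, although that location is unproven. For the next cohort, request fixation and decalcification with the brain still on the skull base, then serial elastin sections covering the entire intracranial carotid from its entry through both existing branch segments. Score repair only at an identified break in the elastic lamina.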